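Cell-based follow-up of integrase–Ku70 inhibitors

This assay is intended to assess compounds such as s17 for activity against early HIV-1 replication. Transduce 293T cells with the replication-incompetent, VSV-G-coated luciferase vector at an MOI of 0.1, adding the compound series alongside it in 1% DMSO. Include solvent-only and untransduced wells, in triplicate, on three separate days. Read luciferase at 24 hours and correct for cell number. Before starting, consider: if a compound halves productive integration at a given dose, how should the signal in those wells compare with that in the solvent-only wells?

Let's start with what the light counts. At an MOI of 0.1, about 95% of transduced cells receive a single vector, so we are far from saturation. Halving productive integration should halve the number of cells expressing from a provirus, and correcting for total cell number preserves that ratio.

Now suppose we reach the wrong answer while our solvent and untransduced wells look perfect. One thing they cannot show is whether all the light comes from integrated DNA. Unintegrated vector DNA can be transcribed, and at 24 hours it has not been diluted away. If it supplied roughly 10% of the control signal and stayed constant, we would read 55%, and at 20% we would read 60%. It would have to supply about half the signal to push us to 75%. Unintegrated DNA is generally expressed much less efficiently than a provirus, so we should expect a modest upward shift, with its size depending on the vector.

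We could also be misled at entry. A compound that blocked VSV-G fusion or endosomal acidification would dim the wells without touching an HIV-specific step, and our controls would miss it. But we would need a substantial second activity at the same dose, since even a 20% entry block only takes us from 50% to 40%. Nothing here suggests that activity. It matters when we assign a mechanism to an unknown hit, which we can check by adding the compound after entry, but it gives us no reason to change this prediction.

So we expect about half the solvent-only signal per cell after background subtraction, perhaps slightly more because of unintegrated DNA. A few wells with a saturating dose of raltegravir would estimate that floor if we want an accurate IC50.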